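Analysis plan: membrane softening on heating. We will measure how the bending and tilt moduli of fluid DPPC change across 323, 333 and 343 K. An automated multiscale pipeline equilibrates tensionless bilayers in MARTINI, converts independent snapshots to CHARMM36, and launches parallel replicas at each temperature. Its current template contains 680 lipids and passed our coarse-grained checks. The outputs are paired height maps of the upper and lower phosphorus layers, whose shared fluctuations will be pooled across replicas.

The template will be enlarged to 2,000 lipids before conversion. Switching to CHARMM36 reduces the wavevector at which DPPC leaflets decouple, qd, by about a quarter, from 1.1 to 0.82 nm⁻¹. The present template would retain only two usable wavevector magnitudes, and pooling replicas merely remeasures those two.

At each temperature, we will enumerate q = (2π/L)√(i² + j²) for box side L and integer indices, requiring four or more distinct nonzero values below 0.9qd. We will Fourier transform the maps, average C = Re⟨h₊h₋*⟩, and estimate κ, κθ and qd jointly from

L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Precision near 5% needs roughly 1,800 lipids or more and lengthy sampling, so replicas will initially run for one microsecond each. This guidance has a narrow basis and may not hold above 323 K. Each temperature's fitted qd will therefore set its own window, and any condition left with too few magnitudes will be rebuilt larger.

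We will report softening only where it exceeds the variation among replicas, equal-magnitude modes and fitting ranges.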